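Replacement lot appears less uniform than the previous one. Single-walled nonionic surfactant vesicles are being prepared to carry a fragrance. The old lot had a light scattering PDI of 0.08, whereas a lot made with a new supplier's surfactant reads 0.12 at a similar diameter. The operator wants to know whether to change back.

Both readings lie in the range where PDI can put lots in the wrong order. A little aggregate pushes it up, and numerous small particles may scarcely move it, so the old lot was never shown to be narrow.

Before changing suppliers, examine both lots by cryo-TEM for other particle types. Then fit their small-angle X-ray patterns as vesicles, accounting for instrumental smearing, and compare radius standard deviation divided by mean radius. The lower value identifies the tighter lot. Meanwhile, log the z-average and PDI, and mark uniformity as undetermined.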